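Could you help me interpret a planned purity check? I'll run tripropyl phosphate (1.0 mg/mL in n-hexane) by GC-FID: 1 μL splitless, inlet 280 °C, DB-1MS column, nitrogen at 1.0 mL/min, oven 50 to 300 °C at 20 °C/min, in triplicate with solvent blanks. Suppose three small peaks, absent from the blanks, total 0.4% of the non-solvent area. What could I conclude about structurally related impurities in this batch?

We are injecting about 1 μg, so 0.4% corresponds to roughly 4 ng across three peaks, which is comfortably measurable by FID. Their absence from the blanks ties them to the sample.

Could the inlet distort that picture? Tripropyl phosphate boils at about 250 °C, so at 280 °C it and similar neutral esters should vaporise readily. To turn 0.4% into 1%, we would have to lose about 60% of the impurities relative to the main compound, which is unlikely for close homologues. Thermal breakdown is possible on an active liner, but it would mainly give propene, which elutes before or with the solvent, and poorly eluting acids. It is an unlikely source of three distinct, repeatable peaks.

We should also ask what the method can see. Related trialkyl phosphates have broadly similar FID responses per unit mass, so area percentage is a reasonable approximation for them. Mono- and dipropyl phosphoric acids, however, generally need derivatisation, and propanol would be lost near the solvent peak. FID also gives no structures, so relatedness remains an inference.

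We can conclude that the batch most likely contains at least three minor volatile impurities, together about 0.4% by area, giving a GC purity of about 99.6%. They are plausibly related esters, and the result supports a low level of such impurities. Naming them would take GC-MS or standards, and extending the claim to acidic hydrolysis products would take phosphorus-31 NMR or derivatisation.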